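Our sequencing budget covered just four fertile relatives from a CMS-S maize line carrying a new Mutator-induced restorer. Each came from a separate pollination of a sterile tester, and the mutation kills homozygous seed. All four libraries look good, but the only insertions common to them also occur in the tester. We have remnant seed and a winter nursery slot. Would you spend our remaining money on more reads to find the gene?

First rerun the comparison, keeping nontester insertions found in three of the four. Each pollination selected for any mutation that rescues pollen, and many genes can mutate to do so. One relative may have a different restorer, in which case extra reads cannot recover the insertion you want.

Note which plant lacks each candidate and trace its ancestry, treating absences along one line of descent as a single possible event.

Spend the money on PCR, both to check those absences and to genotype larger families from remnant seed. Expect the right insertion in most fertile plants. Nobody has a firm exception rate, so record yours.

In the nursery, cross confirmed noncarriers with established CMS-S heterozygotes for your restorer. Normal kernels point to a second locus and do the candidate no harm, whereas roughly half defective kernels argue against it.

Also pollinate carriers with a normal-cytoplasm nonrestorer, so that pollen scores in recombinants can separate linked candidates. Name the gene only when independent alleles restore fertility and fail to complement the seed lethality.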